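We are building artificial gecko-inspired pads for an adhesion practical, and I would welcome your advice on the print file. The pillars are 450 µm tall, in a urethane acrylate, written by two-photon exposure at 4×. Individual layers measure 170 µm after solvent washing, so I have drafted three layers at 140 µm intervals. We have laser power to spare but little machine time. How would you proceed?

First print and wash 450 µm test blocks at layer intervals of 10–140 µm, in 10 µm increments. Inspect their profiles and select the widest interval that reliably leaves them straight and near full height. It may be only a fifth of your single-layer height, although that estimate comes from another resin and your blocks must decide. Layers that overlap on paper can still slump or separate during washing, and neither spare power nor slower writing can be counted on to bond them. Once the interval is fixed, save machine time by raising speed as far as washed blocks allow.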